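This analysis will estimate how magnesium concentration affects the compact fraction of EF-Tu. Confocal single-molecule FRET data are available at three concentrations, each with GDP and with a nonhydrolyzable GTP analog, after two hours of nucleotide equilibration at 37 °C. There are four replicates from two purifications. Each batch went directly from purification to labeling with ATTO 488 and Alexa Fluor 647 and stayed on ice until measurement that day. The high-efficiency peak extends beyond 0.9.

**Sample assessment.** Signal at E = 0.9–1 needs special scrutiny when labeled EF-Tu has been frozen and thawed, because that treatment can unpredictably add a population resembling the compact state. These batches went from labeling to the microscope on ice, so that cause is absent. The standard analysis will proceed without a storage comparison or correction.

**Population estimates.** We will select doubly labeled molecules, apply the usual background, crosstalk and detection corrections, and fit open and compact components to each histogram. The compact fraction will be the compact area divided by the total area. Bursts above 0.9 will be retained, because a compact peak centered near 0.8 naturally spreads into that range and removing them would undercount it.

**Comparison.** For each nucleotide, we will report the mean compact fraction and its spread across replicates at each magnesium concentration. We will confirm that the analog favors the compact state relative to GDP. A magnesium effect will be judged against replicate variation and must appear in both purifications.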